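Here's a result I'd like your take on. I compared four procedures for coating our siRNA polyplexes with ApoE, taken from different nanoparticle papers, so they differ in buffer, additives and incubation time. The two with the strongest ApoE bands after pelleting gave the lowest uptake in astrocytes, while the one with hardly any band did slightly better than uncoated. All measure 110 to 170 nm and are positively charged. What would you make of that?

My best bet is that something in the two strong-band procedures brings down more ApoE while also damaging the polyplexes. A pellet band doesn't prove coating, and normal size and charge don't prove that the siRNA is still inside. I'd check these in order:

1. The buffer or additives may be responsible, since salt and surfactants can loosen polyplexes. Look especially for a polysorbate 80 (Tween 80) precoat, used to anchor ApoE on solid nanoparticles. On polyplexes it can increase ApoE binding yet abolish uptake, possibly by destabilising them in medium. If those two include it, omit it and add ApoE directly. Run all four procedures without ApoE, then measure uptake and check for free siRNA on a gel. If the ranking persists, the procedure is the cause.
2. ApoE may be pelleting by itself. Run each procedure without polyplexes, and transfer the resuspended pellet to a clean tube before adding sample buffer, which also strips protein from the plastic.
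3. Heavy coating may really reduce uptake by masking cationic binding, or free ApoE may compete for receptors. Suspect this if the mock treatments are harmless, then lower the dose and remove unbound protein.

For the next attempt, I'd take the faint-band procedure and vary only ApoE over a tenfold range, with an uncoated control, judging by uptake and knockdown. Its slight advantage needs three independent preparations before you trust it. Use a short serum-free incubation after washing the cells, because serum supplies competing lipoproteins and astrocytes secrete their own ApoE. If a gain holds, test whether RAP, an LDL receptor family antagonist, blocks it.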